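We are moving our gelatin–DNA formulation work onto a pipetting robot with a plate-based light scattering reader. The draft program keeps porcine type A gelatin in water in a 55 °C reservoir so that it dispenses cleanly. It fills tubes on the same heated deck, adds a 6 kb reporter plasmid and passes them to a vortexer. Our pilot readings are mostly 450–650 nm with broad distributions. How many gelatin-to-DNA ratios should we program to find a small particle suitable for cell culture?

Change the deck temperature before expanding the screen. Your program forms every particle at 55 °C, where diameters can be more than double those obtained at 37 °C and uniformity is poor. Extra ratios would all carry that handicap.

Use 55 °C only to dissolve the gelatin, in unsalted purified water around pH 6. Set the reservoir, destination rack and 100 µg/mL plasmid supply to 37 °C. Program a pause for equilibration, and establish its length by probing the liquid, which cools more slowly than the block.

Next, have the robot prepare nine gelatin dilutions from 2 to 10 mg/mL in steps of 1 mg/mL. Since gelatin concentration is the mass ratio multiplied by DNA concentration, these span 20:1 through 100:1. Dispense one volume of plasmid into one volume of gelatin, and promptly vortex each capped tube at top speed for 60 seconds.

Read size and polydispersity on the plate, and measure zeta potential separately. Have the software accept 150–200 nm with a polydispersity index of about 0.2, just above or below neutral charge. Do not let it fit a smooth curve to select an untested ratio. Heavy aggregation at neutrality can sit directly between two passing conditions.

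Give the heater its second job after assembly. Program four repeats of 30 minutes at 55 °C followed by 5 minutes at 0 °C. This is thought to set the existing complexes into a gel, without reagents that might attach covalently to DNA. To verify the benefit, obtain nanoparticle tracking counts for treated and untreated samples at the start and end of four hours in 37 °C medium.

These settings come from limited work with a single gelatin, with temperature examined only at 100:1 and cycling only at 30:1. Validate the robot against a handmade tube, and include runs at 23 and 55 °C. If 23 °C performs as well as 37 °C, an unheated mixing rack may suffice.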